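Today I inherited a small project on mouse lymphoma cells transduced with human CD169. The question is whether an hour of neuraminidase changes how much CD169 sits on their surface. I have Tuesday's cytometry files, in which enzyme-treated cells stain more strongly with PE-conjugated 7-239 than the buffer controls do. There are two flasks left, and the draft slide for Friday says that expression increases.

That slide is premature. The cells' own sialic acids can hide CD169 even from a nanomolar antibody like 7-239, so I should expect brighter staining from unmasking alone. I need 7D2, which also blocks ligand binding but barely responds to desialylation.

I'll stain both conditions with each clone separately, subtract background and compare treated-to-control ratios. If 7-239 rises while 7D2 stays nearly flat, I'll report better access to similar amounts of receptor. The evidence behind this is narrow, so I'll replicate, and check surface protein biochemically if both rise substantially.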